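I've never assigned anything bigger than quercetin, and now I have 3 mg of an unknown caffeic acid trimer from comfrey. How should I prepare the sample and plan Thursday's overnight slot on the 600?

I'd use DMSO-d6, which preserves the phenolic OH signals. Methanol-d4 is better if easy recovery matters most.

1. Check purity and formula by high-resolution LC-MS, then dry overnight under vacuum.
2. Dissolve everything in 0.55 mL from a fresh ampoule, or 0.18 mL for a 3 mm tube, and protect it from light.
3. Check a proton spectrum against the formula before Thursday, allowing for OH and COOH. Aromatic and oxygenated CH signals can broaden out of sight in such trimers. If you're short, add a few microlitres of D2O, sacrificing the OH signals, and recount.
4. Queue proton (5 minutes), COSY (30 minutes), edited HSQC (1 hour), HMBC optimised for 8 Hz (4 hours) and ROESY with 300 ms mixing (3 hours).
5. Give carbon the remaining time, then repeat the proton to check stability.

If signals remain missing, try HSQC and HMBC near 55 °C before deciding ring substitution. Assign each ring and side chain separately, as with quercetin, then join them by HMBC. Keep rosmarinic acid shifts in the same solvent handy, since many trimers contain that unit.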